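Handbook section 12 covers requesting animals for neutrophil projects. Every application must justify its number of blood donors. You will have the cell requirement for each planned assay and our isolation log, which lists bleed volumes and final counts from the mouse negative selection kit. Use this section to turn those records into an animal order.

Settle the isolation first, because logged yields may include an avoidable loss. Neutrophils with platelets attached recover poorly, and washing cannot detach them.

1. Stain blood for Ly6G and CD41. Keep the logged yield if double positives are rare, or if the project needs native complexes or the donors' platelets.
2. Otherwise, obtain approval to pilot platelet depletion. Inject anti-GPIbα at about 2 µg/g intravenously, several hours to a day before terminal bleeding, alongside isotype controls.
3. Verify a platelet drop exceeding 90% with CD41, an independent marker. Handle mice gently because they bleed readily, and watch human FcγRIIA carriers for shock or thrombosis.
4. Divide purified by starting neutrophils, since higher circulating counts could mimic better recovery.
5. Accept depletion if recovery improves while purity, viability, CD62L, CD11b and adhesion hold steady, because activated cells would compromise your assays.
6. Order donors as cells required ÷ (purified cells per mL × mL per mouse), rounded up. You may need only about half as many, but that saving is poorly established, so enter your own measured yield.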